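# Passage essential-gene libraries before calling tolerance

In pooled CRISPR libraries of essential bacterial genes, some edits detectable after recovery disappear during further growth. Sequencing straight after recovery counts them as tolerated. Expect larger losses in some libraries than others. Roughly four-fifths of designed edits remain after passaging; the missing fifth includes edits already absent at recovery. Final fractions can lie within ten percentage points of each other, so uneven losses could change a gene ranking.

Your best bet is to passage every library for about 15 more generations, by which time dropout largely levels off. This endpoint is workable, but not shown to classify viability more accurately than an early one.

Comparing losses between genes isn't like-for-like when library size and sequencing depth also differ. Spare enzyme capacity may delay the effect of damaging edits, or deeper sequencing may keep declining variants visible longer. Late dropouts may be viable slow growers, so absence does not prove lethality.

1. Build independent libraries to confirm agreement, and sequence after recovery. Estimate coverage from designed synonymous edits; about 96% is achievable.
2. Expand overnight and sample as generation zero.
3. Dilute into three cultures and keep OD600 at or below 0.5. Avoid bottlenecks by transferring at least 4 × 10^7 cells for 3,000–8,000 variants when about 15% of cells are edited.
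4. Sample at 5 and 15 generations, summing log2(final OD/starting OD) across passages.
5. Count only chromosomal reads containing both the substitution and its accompanying silent edits. Plot the fraction of edits with fewer than ten reads against generations.
6. At a common endpoint, divide detected edits (mean read count above zero) by designed edits, and report the drop since recovery.
7. For variants with at least five starting reads, regress log frequency on generations, weighting by inverse Poisson variance, and subtract the modal slope. Flag survivors at least two standard deviations below zero as impaired or still disappearing; expect a few percent.

Anyone ranking genes should add a 10-generation sample, subsample to equal reads per variant, and track synonymous and known lethal edits. If lethal edits keep falling, try longer passaging first; if many synonymous edits vanish, check depth and bottlenecks.

Some substitutions at presumed catalytic residues survive passaging, so rebuild surprising survivors individually before calling them functional.

This pattern holds for fabZ, lpxC and murA in E. coli SX43 in rich medium, with the largest late loss in the first. Check before relying on the timing for other genes, species, editing systems or media. Early calls remain appropriate when lethal edits are already gone.

By default, keep the post-recovery sample, passage all libraries for 15 generations, and call tolerance at that shared endpoint.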